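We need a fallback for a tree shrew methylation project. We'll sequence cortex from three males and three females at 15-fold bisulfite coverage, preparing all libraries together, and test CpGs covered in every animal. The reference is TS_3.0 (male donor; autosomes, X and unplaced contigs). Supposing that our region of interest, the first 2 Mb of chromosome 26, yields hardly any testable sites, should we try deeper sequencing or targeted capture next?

Many would blame a bad library batch, but yours share one preparation, whose failure would hardly single out one region. Look instead at the requirement that everyone cover a sequence because the reference calls it shared. When an assembly gives one of its donor's chromosomes no place, fragments can be incorporated elsewhere, and a filter demanding universal coverage quietly erases the evidence.

The opening 3.1 Mb of this chromosome 26 draws reads only from males, pointing to Y sequence, as does about 4.54–6.14 Mb of X. Either purchase would chase DNA that your females probably don't possess.

Go back to the unfiltered bisulfite alignments, which should be deep enough. Restore the zero-coverage sites, normalise each animal by autosomal depth, and plot the sexes along each chromosome. A female-to-male ratio below about 0.3 marks candidate Y. Real Y can lie above that, so locate Sry by homology and compare its ratio. Confirm candidates by PCR on unconverted DNA from both sexes, and drop male-specific blocks from the between-sex methylation test.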